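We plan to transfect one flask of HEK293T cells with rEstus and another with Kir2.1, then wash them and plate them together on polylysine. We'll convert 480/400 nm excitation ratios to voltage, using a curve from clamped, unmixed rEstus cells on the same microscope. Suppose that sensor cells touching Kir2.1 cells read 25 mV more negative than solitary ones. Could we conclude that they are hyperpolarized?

You are calibrating a reporter alone and using it with a second protein present, which can mislead if that protein changes the reporter itself. Coexpressed Kir2.1 does change ASAP-type sensors such as rEstus. It shrinks their responses and moves their midpoints positive, and the suppression needs no ion flow. The probable explanation is that it packs against the voltage-sensing domain.

That effect requires both proteins to be in one cell, however, and yours come from separate transfections. Gap junctions can pass current between neighbours, but they cannot pass a channel protein. Your sensor therefore sits in the same kind of membrane in which you calibrated it.

So yes, if the difference repeats across independent platings, conclude that the touching cells are hyperpolarized. Use your curve as planned.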